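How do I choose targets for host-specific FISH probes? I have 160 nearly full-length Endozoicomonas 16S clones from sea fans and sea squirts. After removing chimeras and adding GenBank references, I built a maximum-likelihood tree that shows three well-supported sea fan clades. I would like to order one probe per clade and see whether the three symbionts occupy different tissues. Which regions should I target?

Best answer: Hold the order, because those clades could be one symbiont. Endozoicomonas can carry divergent 16S copies, and perhaps a third of sequences belong outside the dominant type. Align clones and references with individual copies from complete genomes, and type them by recurring blocks that differ within strains. Realign one type at a time, then build likelihood, parsimony, and Bayesian trees. These can still disagree on about two-thirds of splits, so design probes only against sea fan clades present in all three, preferably those spanning several colonies and sites.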